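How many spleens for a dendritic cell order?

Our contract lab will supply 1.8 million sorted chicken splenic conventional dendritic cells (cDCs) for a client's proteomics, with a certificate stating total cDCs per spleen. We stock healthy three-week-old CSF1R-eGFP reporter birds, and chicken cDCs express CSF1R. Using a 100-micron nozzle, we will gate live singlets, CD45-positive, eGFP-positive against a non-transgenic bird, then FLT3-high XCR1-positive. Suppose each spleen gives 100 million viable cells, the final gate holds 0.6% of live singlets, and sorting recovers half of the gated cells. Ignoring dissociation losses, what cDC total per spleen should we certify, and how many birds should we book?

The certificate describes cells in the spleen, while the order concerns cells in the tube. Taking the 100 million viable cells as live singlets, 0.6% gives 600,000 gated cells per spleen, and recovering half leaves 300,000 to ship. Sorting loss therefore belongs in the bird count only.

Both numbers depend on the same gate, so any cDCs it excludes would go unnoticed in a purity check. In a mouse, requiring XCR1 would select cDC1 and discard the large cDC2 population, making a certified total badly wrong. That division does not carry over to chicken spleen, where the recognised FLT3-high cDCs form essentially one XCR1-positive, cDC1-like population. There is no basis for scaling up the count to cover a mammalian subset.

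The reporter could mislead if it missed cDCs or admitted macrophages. As each cell crosses the laser, the sorter reads green light from protein made by the transgene. It never sees CSF1R itself. A green macrophage passes this step and is removed later by FLT3 and XCR1, but a cDC with plenty of receptor and a quiet transgene is lost for good. Does every cDC light up? The stated facts do not guarantee it, so 600,000 counts only those that do.

No calculation gives the missing share. Going by limited experimental data on this line, about 20% of splenic cDCs tend to show little or no eGFP, though that is a rough figure. Displaying eGFP last, after gating on the other markers, would reveal it in each bird. On that estimate a spleen holds 750,000 cDCs and yields 375,000, so five give about 1.9 million.

Requiring eGFP risks understating the total, so count and sort FLT3-high XCR1-positive cells without it. Put that measured count on the certificate, likely near 750,000 per spleen, and book five birds plus a spare, since the margin is narrow.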